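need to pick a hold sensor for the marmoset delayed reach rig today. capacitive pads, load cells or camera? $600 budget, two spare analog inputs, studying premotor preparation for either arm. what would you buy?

I'd buy two load cells, one under each hand rest, using both analog inputs. A marmoset can lean or partly unload its reaching arm while still touching a capacitive pad, and the associated premotor activity can look just like preparation. Load cells give you both hold detection and a record of those shifts.

Get 500 g single point cells, or 1 kg if the animal can climb onto them, and two bridge amplifiers with analog outputs matching your input range and at least 200 Hz bandwidth. Avoid the commonly bundled HX711 boards, which are digital and top out at 80 samples per second. Allow roughly $60 for cells including a spare, $250 for amplifiers and $90 for power and mounts. The remaining $200 can go toward an infrared camera and sync LED to catch trunk and elbow movements the cells miss.

Mount small, light rests independently so one hand doesn't register on the other side, and add overload stops and a juice shield. Sample at 1 kHz, calibrate with 5 to 100 g weights, and zero each session with the hands off. Start the hold threshold at about half each hand's resting load, with hysteresis and a 20 ms debounce. Once the animal holds reliably, add a stability window based on its quiet trials and tighten it gradually. Even a tight window can pass tiny shifts, so save the raw traces from before the cue onward and test whether cue or delay force predicts the arm used in each animal's accepted trials. If it does, some of that animal's arm tuning may reflect movement.

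Capacitive pads are the better choice if you only need contact and release, as in home cage training, or if the chair posture puts almost no weight on the hands. A camera wins for reach trajectories, but latency and occlusion make it awkward as the sole hold sensor.

Before ordering, rest the animal's hand on a kitchen scale at the planned height if you can. If it reads only a few grams, buy 100 to 200 g cells instead.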